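Can a sensible rule throw out the right answer? Maize geneticists tracing a mutation that restores pollen fertility may insist that every fertile descendant carry it. But fresh mutations in other genes also restore fertility, and breeding selects for them. One such plant can disqualify the correct gene, so exceptions need testing separately.

Any absolute requirement drawn from the textbook case risks rejecting a true case that departs from it.

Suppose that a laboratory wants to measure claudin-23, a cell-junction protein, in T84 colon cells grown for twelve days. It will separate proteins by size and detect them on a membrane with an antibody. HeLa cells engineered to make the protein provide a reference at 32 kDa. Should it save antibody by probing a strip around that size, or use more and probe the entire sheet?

The strip demands perfect agreement with the reference, much as the geneticists demand it with the pedigree. Here too the right answer fails. Native claudin-23 in these cells runs near 130 kDa, probably because several molecules stay joined, so the strip would suggest that it is absent.

Geneticists can tolerate a few exceptions, but a slightly wider strip cannot accommodate a fourfold difference. The engineered cells show only that the antibody recognises the protein. Probe the entire sheet, covering about 15–250 kDa. Include cells in which claudin-23 has been silenced in two independent ways, alongside equally mature cells given a non-silencing control, and measure whichever bands fade with both treatments.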